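You delete a bacterium's receptor for transferrin, an iron-binding protein, and it still grows with transferrin as its iron source. So the receptor is useless? No. Some iron probably slips free and enters through a different transporter. Add more chelator to mop up loose iron, and the mutant fails while normal cells thrive.

Now picture a lamin, one of the proteins that form a mesh inside the nuclear envelope. A mutant that hardly joins the mesh can still appear in the right place, pinned there by its lipid attachment. Prevent that attachment, and it is mislocalised. Both assays report success without telling you which of two mechanisms produced it.

Let's design something with that in mind.

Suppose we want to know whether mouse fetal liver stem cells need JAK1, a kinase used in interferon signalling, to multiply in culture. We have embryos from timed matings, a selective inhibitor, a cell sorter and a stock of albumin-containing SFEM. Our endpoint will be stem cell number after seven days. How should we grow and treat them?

JAK1 is our receptor, and cell number is our bacterial growth. What might be the loose iron, or the lipid pin? Adult marrow cultures in SFEM differentiate and fill with inflammatory cytokines, which probably compensate when interferon-linked signalling is reduced. Some, such as IL-1β, signal without JAK1. For fetal cells and this kinase we have only grounds for suspicion, but the error would be to underrate JAK1.

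So remember that albumin-containing medium can hide a stem cell's need for basal interferon signalling, even when you push the dose. We can't snip off one anchor here, so we alter the environment, as the microbiologist does. Divide each preparation between SFEM and 0.1% polyvinyl alcohol medium. Verify that fetal cells grow in the latter with lower cytokine levels, and titrate there. Then compare treated-to-vehicle counts in both. A masked requirement should appear as a greater loss without albumin.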